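How much of a sample survives being prepared for measurement? A protein complex treated with the cross-linker DSSO can remain whole in solution yet come apart on a native gel. The reagent possibly weakens a contact without bridging it, letting electrophoresis separate the halves. Good material then looks broken.

Proteins bound for mitochondria can lose something too. Researchers precipitate them and unfold them in urea to ease their entry, but those with strong targeting signals may then enter less well, probably because accompanying helper proteins have been removed. The chemistry differs, but in both cases a routine step seems to undo a fragile association.

Now consider a job in expansion microscopy, which enlarges tissue inside a swelling gel.

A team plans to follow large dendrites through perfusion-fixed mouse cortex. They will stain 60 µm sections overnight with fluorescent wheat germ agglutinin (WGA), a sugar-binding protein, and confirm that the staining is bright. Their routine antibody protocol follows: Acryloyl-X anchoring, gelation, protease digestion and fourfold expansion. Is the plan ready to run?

The fragile association here is between stain and specimen, and digestion and washing put it under strain. Like the cross-linker, the anchoring reagent can be applied without securing what matters. It attaches to amines, and WGA has few lysines to supply them. That is probably why much of this stain can wash away, leaving intact dendrites untraceable.

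So the plan needs changing. Brightness before gelation and success with antibodies do not predict WGA's final signal. The biochemists can switch methods or skip the urea, but expansion requires softened tissue, so the pattern needs its own anchor.

The team should start with biotinylated WGA at about 5–20 µg/mL, wash, and apply acrylamide-modified streptavidin at about 10–20 µg/mL before gelation. This becomes part of the polymer and records where WGA was. After digestion and washing, about 1 µM biotin-coupled dye reveals the record. Because laboratories disagree about the loss, they should first expand one such section beside a directly stained one and a control without WGA.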